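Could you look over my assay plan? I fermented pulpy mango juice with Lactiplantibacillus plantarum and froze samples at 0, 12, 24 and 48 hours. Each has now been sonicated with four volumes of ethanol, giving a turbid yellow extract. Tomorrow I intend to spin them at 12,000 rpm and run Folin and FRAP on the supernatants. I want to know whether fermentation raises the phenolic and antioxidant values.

Spinning first is the customary way to prevent scattering, but the pellet can carry off reactive material despite sonication. You could lose a fifth to a third of the Folin signal, and a loss that changes during fermentation could hide most of a rise. Filtering first has the same weakness.

Instead, shake each extract before pipetting and carry out the entire reaction while it is turbid. Only then filter through 0.22 μm Nylon 66, and read straight away. Space the tubes so that incubation times match, and process standards and reagent blanks alike.

Evidence across fruits is lacking, so assay your 0 and 48 hour extracts both ways. The percentage missed is 100 × (1 − result clarified before / result clarified after). Keep your spin if this is negligible at both times. Also check that filtering leaves the colour of reacted standards unchanged, run a filtered sample blank without colour reagent, and see that two dilutions agree. Describe any increase as Folin response, since mango's ascorbate also reacts.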